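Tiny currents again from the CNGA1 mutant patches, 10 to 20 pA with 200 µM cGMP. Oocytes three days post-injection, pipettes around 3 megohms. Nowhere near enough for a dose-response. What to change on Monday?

My best bet is low surface expression, so I'd use bigger patches and older oocytes. Pull pipettes to 0.5 to 1 megohm, polish lightly, and record at five to seven days. For the next batch, check the cRNA on a gel, inject 25 to 50 ng, and keep the oocytes at 16 to 18 °C, with wildtype alongside.

On Monday's first patch, though, compare 200 µM with 2 to 5 mM cGMP. Although 200 µM nearly saturates wildtype, it could be at the foot of your mutant's curve. If the current jumps, just shift your concentration range. Use divalent-free solutions with about 0.2 mM EDTA on both sides, since calcium and magnesium block strongly, and measure at +80 mV, subtracting the cGMP-free trace.

If the current stays small, try 1 to 10 µM cytoplasmic nickel without chelator. Strong potentiation at saturating cGMP means the channels are there but open poorly. If wildtype is also tiny, suspect the RNA preparation or oocyte batch.

Expression is patchy, so try several oocytes and positions before giving up. If you're stuck at 20 pA, move to giant patches, or build the curve from open probability in patches with only a few channels.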